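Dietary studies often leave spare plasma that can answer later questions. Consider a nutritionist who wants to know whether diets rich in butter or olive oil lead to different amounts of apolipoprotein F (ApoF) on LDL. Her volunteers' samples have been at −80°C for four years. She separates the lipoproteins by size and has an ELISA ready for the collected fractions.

ApoF gradually detaches from LDL at −80°C and then elutes at about 96 kDa. After four years, assaying only LDL fractions would miss most of it. She should therefore assay from before LDL until past albumin, total concentration times volume within each peak, and calculate:

**Original LDL-bound ApoF = LDL peak + 96 kDa peak.**

The intervening 470 kDa HDL-associated peak appears stable and is excluded. This reconstruction rests on limited evidence, so she should compare groups stored equally long and confirm that fresh plasma lacks the 96 kDa peak.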